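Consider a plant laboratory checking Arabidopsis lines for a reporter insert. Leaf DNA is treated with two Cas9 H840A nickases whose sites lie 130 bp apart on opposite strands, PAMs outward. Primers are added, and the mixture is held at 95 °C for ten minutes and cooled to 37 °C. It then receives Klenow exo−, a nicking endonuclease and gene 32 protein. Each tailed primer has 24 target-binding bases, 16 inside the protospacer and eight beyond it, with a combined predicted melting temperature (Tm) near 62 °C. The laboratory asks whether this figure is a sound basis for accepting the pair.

Figures of this kind come from entering a primer's target-binding sequence into a nearest-neighbor calculator, together with the salt and oligonucleotide concentrations. The calculation assumes that every base entered has a partner. It is therefore useful whenever the templates in the reaction, including newly made strands, contain the complete binding site.

That assumption can fail when Cas9 remains bound during amplification. The polymerase apparently stops at the opposite complex, producing a strand without that site's flap sequence. Only the other primer's 3′ overhang can then anneal, and an empirical rule requires this segment to exceed 50 °C unaided. Eight bases would fall well short.

In the present procedure, ten minutes at 95 °C denatures Cas9 and releases the DNA before any polymerase is present. The primers anneal during cooling, and extension can continue through the opposite protospacer. New strands thus carry all 24 bases of the partner's site. The combined Tm is the appropriate measure, and the pair is assessed in the customary way.

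First, verify that each primer complements its nicked strand and that the two 3′ ends point toward each other. Second, confirm that the calculation used the actual buffer conditions and omitted the 5′ nicking-site tail. Third, check that both values lie well above 37 °C, allowing for the destabilizing effect of gene 32 protein. A value near 62 °C gives a reasonable margin. Fourth, examine the full oligonucleotides for self-structure, mutual complementarity and other matches in the genome. Finally, run a known carrier, a wild-type plant and a water blank, identifying the product with an internal probe because primer dimers can also accumulate.

Provided these routine checks are satisfactory, the laboratory can accept the primers at their present length.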